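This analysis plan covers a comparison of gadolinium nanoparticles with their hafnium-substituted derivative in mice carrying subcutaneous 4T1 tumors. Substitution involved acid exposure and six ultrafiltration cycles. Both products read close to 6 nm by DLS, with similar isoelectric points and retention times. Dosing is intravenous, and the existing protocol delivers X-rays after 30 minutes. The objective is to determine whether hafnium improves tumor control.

Similar bench readings do not establish similar blood clearance near the renal threshold, where DLS can miss a consequential 1–2 nm difference. The 30-minute delay will therefore be reassessed.

Both products will undergo Taylor dispersion with ICP-MS, with Gaussian components separating particles from fragments. We will calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance, then diameter as kT/(3πηD) from thermal energy and viscosity.

Because the size mechanism remains tentative, timing will rest on animal data. At treatment dose, at least three mice per product will be sampled at 0.5, 1, 4, 24 and 168 hours for metals in blood, tumor, kidney, liver, spleen and in-field tissue. Each product will be irradiated when tumor content remains high and circulating and adjacent levels have dropped, even if that is after peak uptake. Unresolved declines will prompt additional sampling.

Metal ratios will be checked against the injectate, and increased liver uptake will trigger enzymes and histology. If delays differ, any claim for hafnium will require matched-interval arms.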